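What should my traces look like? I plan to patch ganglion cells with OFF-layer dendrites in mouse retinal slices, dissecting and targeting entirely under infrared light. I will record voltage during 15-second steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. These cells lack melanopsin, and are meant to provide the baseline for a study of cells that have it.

Best answer: Bleaching during preparation is the usual fear, but working under infrared takes care of that. Look instead at your baseline, which comes from turning something off while leaving it physically in place. Such things often keep running at a level that a sensitive instrument detects. Magnet room lights can disturb deuterium scans even when switched off, probably because their drivers still have power.

Your cone synapses are likewise still connected, with DNQX as the switch. Anything getting through would contaminate the baseline, and might be blamed on gap junctions with melanopsin cells.

In flat mounts, those three drugs can leave a small, steady hyperpolarization during light, with recovery and sometimes bursting at offset. Incompletely blocked GluK1 kainate receptors in the OFF pathway are the likely cause. Results aren't consistent across labs, and population spike recordings can miss it, so treat that shape as a possibility in slices.

To find out, record before and after adding 1 μM ACET, which antagonizes GluK1, and give other slices equal time without it. Compare the last five seconds with the dark potential. Save your expectation of a nearly flat line for the ACET condition.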